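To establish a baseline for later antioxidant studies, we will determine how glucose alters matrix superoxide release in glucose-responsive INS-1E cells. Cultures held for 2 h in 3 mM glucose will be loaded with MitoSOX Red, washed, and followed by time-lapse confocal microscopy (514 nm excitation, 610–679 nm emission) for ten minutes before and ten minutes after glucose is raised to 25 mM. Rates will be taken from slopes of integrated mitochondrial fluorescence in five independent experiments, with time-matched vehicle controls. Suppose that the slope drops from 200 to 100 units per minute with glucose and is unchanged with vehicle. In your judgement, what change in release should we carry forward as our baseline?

The slope reflects how fast MitoSOX is being oxidized, so I need to ask whether glucose could halve it without changing superoxide.

My first concern is that glucose depolarizes the plasma membrane, which reduces the driving force for accumulating a cation. That could matter considerably with dye still in the bath. Here, though, the cells are loaded and washed, so uptake is essentially over. Depolarization would have to drive out about half the unreacted matrix probe within a few minutes. Glucose also hyperpolarizes the mitochondria, favouring retention, and the oxidized product tends to remain bound to nucleic acids. I would expect a modest bias from redistribution, well short of a halving.

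I also wonder about probe depletion or bleaching, since either could flatten the later trace. Both should affect the time-matched vehicle cells, whose slope is unchanged, so I can set them aside.

Finally, this emission band also collects products of nonspecific oxidation. A constant contribution from those would dilute the apparent fall, so it limits precision without explaining the drop. The direction is physiologically reasonable too, because moving from fuel restriction to active metabolism can speed electron flow and increase the NADPH available for antioxidant defence.

I would carry forward a roughly 50% decrease in apparent matrix superoxide release on going from 3 to 25 mM glucose, or a rate ratio of 0.5 against 1.0 for vehicle. I would report it as a relative MitoSOX oxidation rate over ten minutes, since it does not give an absolute flux.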